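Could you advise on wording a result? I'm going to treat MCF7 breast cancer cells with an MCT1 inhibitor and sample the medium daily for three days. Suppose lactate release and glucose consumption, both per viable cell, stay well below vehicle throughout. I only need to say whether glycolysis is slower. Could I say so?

Yes. The trouble comes when slower glycolysis is inferred from transporter blockade alone, since glycolytic pancreatic cultures maintain output under partial inhibition. Outcomes differ among labs, and breast lines can show lasting decreases, so each line needs checking. Your design already does that, and sustained falls in both glucose use and lactate release would answer the question whatever the mechanism.

For each interval, divide the amounts consumed and released by time and average viable cell number. Plot both against vehicle. If they stay lower, write that treatment slowed glycolysis.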